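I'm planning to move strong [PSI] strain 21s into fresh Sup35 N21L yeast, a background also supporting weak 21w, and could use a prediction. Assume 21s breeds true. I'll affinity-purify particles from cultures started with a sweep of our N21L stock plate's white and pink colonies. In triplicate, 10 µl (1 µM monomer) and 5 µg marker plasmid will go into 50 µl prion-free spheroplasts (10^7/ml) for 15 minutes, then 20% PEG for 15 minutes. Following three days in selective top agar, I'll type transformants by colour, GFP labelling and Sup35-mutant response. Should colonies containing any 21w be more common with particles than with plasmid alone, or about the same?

If 21s breeds true, any 21w in a recipient must either arise afresh or already be in the particle preparation. Fresh appearance seems a small risk to me. Prion-free cells without Sup35 overproduction acquire [PSI] very rarely, and the spheroplasting, PEG and plasmid are the same in both arms, so I expect essentially none in the control.

What stops me is the sweep of white and pink colonies. Strong [PSI] leaves little soluble Sup35 and gives white colonies, whereas weak [PSI] leaves more and gives pink ones. In a background that supports 21w, those pink colonies are most likely 21w. The donor cultures would then be mixed from the start, however faithfully 21s propagates.

Could 21s eliminate it during growth? A strong strain usually wins when both share a cytoplasm, but here they occupy separate cells, which grow at broadly similar rates and each pass on their own prion. Affinity purification won't separate them either, because both kinds of particle carry the same protein and tag.

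I also wonder whether 21w would be hidden after transfer. Weak particles may be less infectious per unit of protein, and recipients taking up both may end up looking strong. But 1 µM monomer represents far fewer particles, and only a few seeds are likely to establish in each infected cell. Some recipients should therefore get 21w alone or produce sectored colonies. To hide it completely, the pink contribution would have to be tiny or co-infection nearly universal.

So I expect colonies containing 21w to be more common with particles than with plasmid alone, probably as a minority beside 21s, with the share depending on how much pink material was swept up. That would reflect carry-over from the stock. To transfer only 21s, I would restreak a single white colony, confirm its type, grow the donors from it, and plate a sample at harvest to check for pink colonies.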